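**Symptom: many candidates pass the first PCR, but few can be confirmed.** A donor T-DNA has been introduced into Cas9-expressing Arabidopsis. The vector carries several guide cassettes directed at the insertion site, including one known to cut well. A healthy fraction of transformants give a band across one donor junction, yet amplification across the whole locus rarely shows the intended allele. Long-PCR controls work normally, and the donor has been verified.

**Possible cause.** The vector may have too many cassettes. If the strong guide is sufficient alone, repeating it or adding others may leave cutting unchanged while precise insertions fall severalfold. Junction bands remain common because imperfect insertions produce them too. The mechanism is unproven.

**Remedy.**

1. Rank the guides individually in your Cas9 line, using indels in about twenty transformants each.
2. Rebuild with one cassette of the winner and no backup guide.
3. Transform the old and rebuilt vectors in parallel.
4. Record junction positives separately from precise events, which require a correct full-length product from primers beyond both arms.
5. If the rebuild gives a few percent precise events, keep it. Divide three by that rate, expressed as a fraction, to size a screen with a 95% chance of success.
6. If it stays well below 1%, try the second-best guide alone and a three- or four-cassette design. Poorly targeted sites are where additions can help.

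**Confirmation.** Evidence is sparse and not all laboratories see this effect. Check your diagnosis by comparing indel frequencies and applying Fisher's exact test to the precise counts.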